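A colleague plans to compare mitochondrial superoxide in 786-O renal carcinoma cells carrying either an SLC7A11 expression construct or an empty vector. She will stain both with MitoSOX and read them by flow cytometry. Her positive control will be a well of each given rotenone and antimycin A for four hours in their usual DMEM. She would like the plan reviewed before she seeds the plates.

Move the positive control into glucose-free DMEM. In some renal carcinoma lines, with high or low SLC7A11, these inhibitors barely raise MitoSOX at four hours unless glucose is absent. Then the increase is large, although withdrawal alone does little.

Labs report differing results, so first compare vehicle against 0.5 µM rotenone plus 100 µM antimycin A, each with and without glucose. Starvation kills SLC7A11-high cells, so exclude dead cells with a viability dye that doesn't overlap MitoSOX. Adopt ordinary DMEM if it gives a clear shift over vehicle, and glucose-free DMEM if only that does.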